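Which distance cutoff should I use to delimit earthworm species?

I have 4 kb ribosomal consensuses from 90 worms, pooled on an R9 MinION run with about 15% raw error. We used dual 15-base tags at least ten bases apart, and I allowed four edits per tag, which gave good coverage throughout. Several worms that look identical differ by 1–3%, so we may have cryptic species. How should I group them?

Rebuild the sequences before choosing a cutoff, because your tag setting can create errors as large as those differences. With reads this noisy, indels and spurious matches beside the tag can defeat ten-base spacing. At four edits, worms can receive each other's reads, and polishing does not reliably remove the effect.

Demultiplex again with both tags required and no more than two edits in either, leaving primer tolerance as its own setting. Filter on quality and length. You want 100 or more reads per worm and no fewer than 30. Below 30, try three edits, and put any worm still lacking reads on another run. Cluster to check for mixed taxa, then assemble and polish. If a well-covered sequence changes, suspect the old one.

These cutoffs have not been widely validated, so see whether unused tag pairs gain a much larger share of reads as you loosen matching. Also compare consensuses from repeated subsamples at several depths against a few Sanger references to find where accuracy plateaus. Then delimit species using the differences that survive.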